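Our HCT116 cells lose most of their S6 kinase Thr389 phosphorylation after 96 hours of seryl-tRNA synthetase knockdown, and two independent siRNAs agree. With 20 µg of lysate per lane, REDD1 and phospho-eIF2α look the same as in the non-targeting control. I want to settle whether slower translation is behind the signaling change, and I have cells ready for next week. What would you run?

Measure synthesis directly at 96 hours, because sustained depletion can remove some 70% of it while your markers stay flat. Label for two hours with [³⁵S]methionine/cysteine in complete medium, giving background wells 100 µM cycloheximide 30 minutes earlier. From acid-precipitable counts per cell, calculate (knockdown − background)/(non-targeting − background).

If there is a shortfall, titrate cycloheximide to span it over the entire 96 hours, replacing drug and medium daily, and confirm with lactimidomycin. Then compare phospho/total S6 kinase. General slowing becomes an unlikely explanation if matched inhibition fails to lower that ratio.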